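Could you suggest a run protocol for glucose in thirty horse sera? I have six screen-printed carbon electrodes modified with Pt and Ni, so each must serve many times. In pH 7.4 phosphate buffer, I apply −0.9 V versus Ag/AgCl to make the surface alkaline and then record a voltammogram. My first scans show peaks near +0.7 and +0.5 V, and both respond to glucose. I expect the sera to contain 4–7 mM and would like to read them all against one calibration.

The most important addition is a minute at −0.2 V after each scan. Without it, expect the response to fade and your later sera to read low.

You may be tempted to clean oxidatively, as for poisoned platinum. Your platinum mainly makes hydroxide, however, and NiOOH oxidizes the glucose. The resulting gluconolactone hydrolyzes to gluconate, which is thought to bind oxidized nickel until the potential turns mildly negative. Holding at even 0 to +0.2 V makes reuse worse. Your −0.9 V pulse will not stop the fading either, perhaps because it drives the bound product into further reactions.

Leave the stirrer off and program this sequence:

1. Apply −0.9 V for 20 s.
2. Go straight into a scan from 0 to +0.8 V and back, initially at 50 mV/s.
3. Apply −0.2 V for 60 s with the sample still in place.
4. Change the solution.

The hold is not well optimized, so check it first. Run your top standard repeatedly on separate electrodes, using no hold or holds at −0.1, −0.2 and −0.3 V. Adopt the setting that drifts least, looking at raw currents because a ratio can conceal lost sites.

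Condition your measuring electrode with five cycles in fresh buffer. The background should fall and the nickel peaks sharpen, and urate and ascorbate should interfere less.

Calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose consumes NiOOH, so the return peak keeps shrinking after the forward peak levels off. This extends linearity to a few millimolar at the cost of a higher detection limit. Measure both limits yourself.

Dilute each serum fivefold in buffer and multiply the result by five. Neat serum reads severalfold low, and a stronger pulse will not rescue it. Before reporting, confirm that blanks return to baseline and that added glucose is recovered.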